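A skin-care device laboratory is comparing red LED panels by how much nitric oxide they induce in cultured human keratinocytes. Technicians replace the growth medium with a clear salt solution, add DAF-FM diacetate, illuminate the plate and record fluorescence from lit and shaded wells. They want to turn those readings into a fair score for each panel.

Start with what a well reports. The dye accumulates signal, so fluorescence roughly tracks nitric oxide summed over time. Call the shaded reading B and the lit reading B + L.

Red light is thought to act partly on mitochondria, whose activity depends on fuel. Replacing the medium changes that fuel, f, so both terms can depend on it:

Score = 100 × (lit − shaded)/shaded = 100 × L(f)/B(f).

The fuel therefore does not cancel when you normalize to a control. L can be positive with pyruvate, zero without substrate and negative with succinate. The same panel could look stimulating, useless or inhibitory.

It follows that you must fix the fuel before ranking panels. Default to Dulbecco's phosphate-buffered saline with 8 mM sodium pyruvate and 5 µM dye at 37°C. Report raw readings too, because a small B magnifies the score.

The mechanism is unproven, and the pattern comes from a single retinal line, wavelength and probe. Check keratinocytes by running pyruvate, no substrate and your preferred fuel on one plate, each with shaded partners.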